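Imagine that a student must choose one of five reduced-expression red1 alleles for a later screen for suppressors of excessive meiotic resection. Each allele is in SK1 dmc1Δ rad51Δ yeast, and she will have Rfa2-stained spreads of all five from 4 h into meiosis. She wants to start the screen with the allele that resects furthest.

**Why not simply pick the brightest nuclei?** Total Rfa2 includes DAPI-poor clumps, which become more frequent here with less Red1 and also form without resection. She could pick the wrong allele.

**How should she score the slides?** She should record clumps apart from foci and tracks in at least 100 Zip1-positive nuclei per strain, with rad50S as the nonresecting control.

**What should decide her choice?** A CCT6 Southern blot should. She takes the lane fraction above the parental band, subtracts its 0 h value, and chooses the allele with the most long resection relative to separately measured breaks.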